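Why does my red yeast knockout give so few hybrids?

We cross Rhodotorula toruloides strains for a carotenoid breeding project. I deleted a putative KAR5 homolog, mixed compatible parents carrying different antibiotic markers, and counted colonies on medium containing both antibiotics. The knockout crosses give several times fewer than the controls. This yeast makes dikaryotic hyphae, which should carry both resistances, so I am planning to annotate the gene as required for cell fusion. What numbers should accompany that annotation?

The essential number is the fraction of pairs that visibly fuse. Your plates count only products that both fused and grew, and having a dikaryotic stage does not guarantee the growth. Cryptococcus deneoformans also makes dikaryons, yet its nuclei often unite early, and removing KAR5 from even one partner lowers colony yield three- to fourfold with cell fusion intact. In C. neoformans, which postpones karyogamy until the basidium, yield holds up. The connection with timing rests on just those two species, so test your own as follows.

1. Find out when karyogamy happens. Tag each parent's nuclei with a different color and inspect young fusion products. Accept only nuclei showing both colors, because cells can have a single nucleus without ever having mated.

2. Get countable plates. If karyogamy is early, start by also plating three to four times your normal input, then adjust from a trial dilution series.

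3. Set up control by control, knockout by control and knockout by knockout side by side. One intact copy may not rescue the cross.

4. Calculate each cross's frequency as double-resistant colonies over nonselective colonies, both corrected for dilution. Then R = knockout frequency / control frequency.

5. Do the deciding experiment. With one parent fluorescent, inspect about 100 pairs linked by conjugation tubes and score those with label in both cells. Try 24 hours first, adjusting if your controls mate on another schedule. Then F = knockout fraction / control fraction.

6. Read the two together. A low F supports your annotation. An F near one alongside a low R suggests that products are lost after fusing. Provided pairing rates match, R/F is a rough measure of their relative outgrowth.

In the latter case, check whether knockout products accumulate unfused nuclei, and watch individual products for growth. The ratio alone does not demonstrate arrest or death, and your protein could have other jobs.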